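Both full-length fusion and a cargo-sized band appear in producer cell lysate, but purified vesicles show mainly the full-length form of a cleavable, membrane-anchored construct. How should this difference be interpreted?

Most likely, some of the fusion is cleaved inside the producer cell, and the freed cargo, having lost its anchor, is poorly packaged. Vesicles then select for the intact form. The blot supports loading of the fusion, but gives little evidence of soluble cargo inside the vesicles.

Three other things could contribute:

- Cleavage may be slow after budding, because a required protease is left behind or conditions in the lumen are unfavorable. Co-packaging the protease or changing the linker addresses this. If you use an NS3 (TimeSTAMP) linker with asunaprevir, make a batch without the drug. Vesicles made with it can stay uncleaved despite washing, and cleavage appears slow enough to allow loading anyway.
- The small band may form during lysis or heating. Compare your usual lysate with cells lysed directly in SDS buffer. For inteins, also try omitting reducing agent, since thiols can promote cleavage.
- The band may reflect lysosomal degradation or internal translation initiation. Fluorescent proteins in particular leave stable, cargo-sized remnants. If it is an initiation product, remove the cargo's own start codon.

The most useful test is to run lysate and vesicles beside those from a cleavage-dead construct, probing for both cargo and anchor. If the small band disappears in the mutant, it comes from the intended cleavage, and a matching anchor fragment supports that. If it persists, suspect degradation or internal initiation. Compare the cleaved fraction within each lane, and take a longer exposure too, since a minor band is easily missed in a lightly loaded vesicle sample.

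If release is meant to follow a trigger such as light or occur in the recipient cell, full-length protein in vesicles is exactly what you want. If it should be spontaneous, incubate an aliquot at 37 °C for 0, 4 and 24 hours and look for conversion. NS3 and DnaB mini-intein linkers tend to cleave no further after isolation, so with those, expect to change the production conditions or linker instead. Confirm that any freed cargo is luminal using proteinase K with and without Triton X-100. If little is released and delivery is poor, a photocleavable linker lets you load first and cleave after purification.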